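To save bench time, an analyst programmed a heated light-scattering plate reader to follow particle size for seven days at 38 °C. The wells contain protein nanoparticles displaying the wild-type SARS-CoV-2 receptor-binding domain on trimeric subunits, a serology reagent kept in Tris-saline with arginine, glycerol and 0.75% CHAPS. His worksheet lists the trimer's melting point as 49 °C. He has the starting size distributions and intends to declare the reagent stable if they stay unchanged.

The plate temperature is the main fault. The trimer melts near 49 °C without detergent but near 37 °C in this formulation, so 38 °C could unfold half or more of the displayed domains immediately. Size readings may miss that, because binding can fade well before aggregates appear.

Before reloading, he should obtain a tryptophan fluorescence melt over 20–95 °C, both in the well buffer and with CHAPS omitted. He should plot barycentric mean wavelength, locate the steepest point of the first transition, and program the reader 10–12 °C below the value in the well buffer, short of the onset. About 25 °C is the sensible setting until then.

He also needs receptor-binding measurements at the start and after one, three and seven days, against material kept at −70 °C. Early loss argues for a cooler plate. Retained activity cannot exclude unfolding that reverses on cooling.

CHAPS is the probable cause, though unconfirmed. Laboratories see detergents move melting points both ways, so he should trust his own curves and repeat them for other reagents.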